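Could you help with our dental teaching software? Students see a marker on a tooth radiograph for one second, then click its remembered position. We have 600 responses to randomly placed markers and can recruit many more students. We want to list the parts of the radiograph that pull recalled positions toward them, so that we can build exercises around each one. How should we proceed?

Most people would first fit four prototypes to those clicks. Your list would then have four entries because you asked for four, even if you moved them onto cusps and root tips. Neighboring regions could merge, and single responses carry little signal. Map the full density by serial reproduction instead.

1. Seed about 500 chains uniformly. Use a one-second view and a one-second delay, shifting the radiograph before the response.
2. Make each click the target for a student new to that chain. Continue for about 20 generations, or longer if the distribution is still changing.
3. Smooth the last positions with Gaussian kernels about 0.04 of image size wide.
4. Describe each region's position, strength and elongation, expecting uneven concentrations toward edges and tips. Keep peaks that survive different smoothing and appear in both halves of the chains.
5. Check that neighboring errors point the same way more often than chance, because clicks also collect wherever responses are precise.

State exposure, contrast and kernel width beside your list, since a briefer glimpse or broader smoothing may shorten it.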